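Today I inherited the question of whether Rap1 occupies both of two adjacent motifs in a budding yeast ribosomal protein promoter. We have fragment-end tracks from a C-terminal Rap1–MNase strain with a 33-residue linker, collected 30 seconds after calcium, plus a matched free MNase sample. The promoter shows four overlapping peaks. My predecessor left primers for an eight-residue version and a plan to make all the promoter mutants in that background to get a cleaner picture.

I will make the mutants in the existing strain. Rap1's C-terminal domain is predicted to lie above its DNA-binding domains, and an eight-residue connection there can leave no detectable cutting. Lack of reach is the likely reason, although it is unproven and linker composition could contribute. I cannot assume an intermediate length would help either.

Resolution will have to come from knowing what one bound Rap1 looks like. For each sample I will calculate end counts × genome size ÷ mapped fragments at every base, then take Rap1 minus free MNase. Averaging this around strong, solitary motifs, all facing the same way, gives my template. A single site can yield three peaks, on both flanks and between the motif halves, so four peaks need not mean four sites.

Next I will disrupt each motif in turn and see which cuts disappear. If they remain ambiguous, I will move MNase to the N terminus with the full linker, and verify calcium-dependent digestion before building anything on that strain.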